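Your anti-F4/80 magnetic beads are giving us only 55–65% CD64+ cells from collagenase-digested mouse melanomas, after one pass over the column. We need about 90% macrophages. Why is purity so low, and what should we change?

The likeliest cause is carryover of dead cells, debris and tumour cells, which is common after one column pass of a melanoma digest. I'd clean up the suspension and run the positive fraction over a second, fresh column. That may approach 90%, at some cost in yield.

First, stain the input and eluate with a viability dye, CD45, CD11b, CD64, Ly6C and Siglec-F to identify the contaminants. Mostly dead or CD45-negative events indicate nonspecific carryover. Trim away necrotic tissue, include about 0.1 mg/mL DNase I in the digest, and filter through 30 µm mesh just before loading. If viability is below about 80%, remove dead cells first. Use cold, degassed PBS with 0.5% BSA and 2 mM EDTA, load no more than about half the column's stated capacity, and wash three times. A dark eluate suggests pigmented material is being retained, which you can check by running a sample without beads. If so, preclear over a column before labelling, bearing in mind that you may lose melanin-laden macrophages.

If the contaminants are mainly Siglec-F-positive eosinophils or Ly6C-high monocytes, the beads are capturing other cells that express F4/80, and a second column will help less. Block Fc receptors for ten minutes, label at 4°C for the recommended time, and try half the bead amount to favour F4/80-bright cells.

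The third possibility is that purity is being underestimated. Calculate it among live singlets, use a bright CD64 conjugate, and set the gate with a fluorescence-minus-one control. If CD64 is also dim in the input, titrate the antibody and try shortening digestion to about 30 minutes.

For the next attempt, split one digest and compare your current method with cleanup plus two columns, recording both purity and recovery. If you remain below 90%, or eosinophils and monocytes dominate, use the beads for pre-enrichment and flow-sort live CD45+ CD64+ F4/80+ cells that are Ly6C-low and Siglec-F-negative, using a 100 µm nozzle.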